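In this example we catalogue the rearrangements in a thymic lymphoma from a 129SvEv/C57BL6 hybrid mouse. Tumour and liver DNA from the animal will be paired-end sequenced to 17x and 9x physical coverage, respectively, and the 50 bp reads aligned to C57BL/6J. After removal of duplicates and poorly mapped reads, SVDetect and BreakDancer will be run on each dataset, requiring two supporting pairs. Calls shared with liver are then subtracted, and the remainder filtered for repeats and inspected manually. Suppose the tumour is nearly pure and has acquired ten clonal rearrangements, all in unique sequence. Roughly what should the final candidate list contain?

At first sight, the list should contain about ten rearrangements. A clonal junction on one of two chromosome copies receives roughly 8.5 spanning pairs at 17x physical coverage, so nearly all ten should pass the two-pair threshold. Inherited variants should appear in both tissues and cancel out.

Subtraction, however, only removes an inherited variant if it is actually called in the liver. This animal's 129-derived chromosomes differ from the C57BL/6J reference by thousands of structural variants. Where these are heterozygous, 9x coverage supplies an average of only 4.5 spanning pairs. Under Poisson sampling, the chance of getting zero or one is about 6%, whereas the tumour will detect the same variant more than 99% of the time. Uneven coverage and discarded reads make the liver miss still more.

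Thus, every thousand detectable heterozygous variants will leave roughly 60 that look tumour-specific. Repeat filtering will remove many, since much strain variation involves transposable elements, but even 500 variants in unique sequence would leave about 30. Manual inspection of the tumour reads cannot reject them, because they are real junctions with convincing support. Library artefacts may add further weak calls.

To reduce this background, search the raw liver alignments for even one supporting pair at each candidate, which lowers the miss rate to roughly 1%, and remove known 129 strain variants. Deeper liver sequencing would also help. Then test the survivors by PCR across the junction in both tissues, accepting those that amplify only from the tumour.

As planned, the final list will probably hold dozens of candidates, possibly more than a hundred. It should include nearly all ten acquired rearrangements, but they are likely to be outnumbered by inherited variants that the liver sequencing missed.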